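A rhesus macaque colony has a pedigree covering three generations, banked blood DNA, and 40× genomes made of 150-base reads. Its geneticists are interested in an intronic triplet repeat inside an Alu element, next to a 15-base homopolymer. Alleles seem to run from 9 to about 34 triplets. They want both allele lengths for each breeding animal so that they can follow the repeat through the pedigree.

A read measures an allele directly only if it covers the repeat and homopolymer, of total length L, plus F anchoring bases on each side. For read length R, about R − L − 2F starting positions qualify. At depth C, each allele supplies C/(2R) reads per position, giving:

Spanning reads ≈ (C/2) × (R − L − 2F)/R.

With F = 10, nine triplets get about twelve reads, while 34 get fewer than two. Ambiguous Alu flanks remove more, so a heterozygote can look cleanly homozygous. In humans, standard callers can disagree with long-read amplicons in most longer-allele carriers at such a locus. Macaque rates may differ, but the geometry is the same.

Therefore, use the genomes for SNP haplotypes and sequence long-read amplicons from every animal. Amplify from unique flanks, record gel sizes, and collect roughly 3,000 nanopore reads across the repeat each. Genotype with TRGT using fixed boundaries, inspecting reads for stutter and dropout.

Depth reduces sampling noise but leaves basecalling bias. Keep one basecalling model, and size a subset by capillary electrophoresis before treating counts as exact.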